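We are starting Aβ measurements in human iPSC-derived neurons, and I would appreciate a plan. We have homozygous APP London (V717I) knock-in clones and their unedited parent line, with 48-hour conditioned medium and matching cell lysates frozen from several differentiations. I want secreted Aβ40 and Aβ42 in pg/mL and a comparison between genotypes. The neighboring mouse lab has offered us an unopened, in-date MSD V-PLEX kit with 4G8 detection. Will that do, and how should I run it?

Accept the kit and use its calibrators for both genotypes.

What could complicate a comparison like yours is a mutation inside the stretch of Aβ that an assay antibody recognizes. With Arctic, which falls in the 4G8 site, I would have you test both detectors on pooled samples, since location alone cannot tell you which performs better. I would also ask for mutant standards. London, however, corresponds to position 46 counting from the start of Aβ, so it is absent from both Aβ40 and Aβ42. Your edited and parental neurons release identical versions of those peptides, and the ordinary procedure applies.

1. Thaw the medium on ice, spin out debris, and handle it in low-binding polypropylene to limit peptide loss.
2. Pool a little from each genotype and run a short twofold dilution series. Choose a dilution that puts both peptides in range and gives consistent corrected values. Aβ42 is less abundant and will usually set the limit.
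3. Spike a known amount of calibrator into the diluted pools to check recovery. Include medium that has never been on cells, because supplements can contribute background.
4. Load standards and samples in duplicate, keeping both genotypes from each differentiation on the same plate. Follow the kit's incubation, wash and reading instructions.
5. Fit the standards with a weighted four-parameter logistic curve, and multiply the interpolated values by the dilution factor to obtain pg/mL.
6. Also multiply by medium volume and divide by total lysate protein, so that denser cultures do not appear to secrete more per cell.
7. Work out Aβ42/Aβ40 for each culture and compare genotypes across differentiations, averaging technical duplicates and showing each clone.

London typically raises that ratio by shifting cleavage. If the routine checks pass, you can interpret both the ratio and the individual concentrations directly as measures of peptide in the medium.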